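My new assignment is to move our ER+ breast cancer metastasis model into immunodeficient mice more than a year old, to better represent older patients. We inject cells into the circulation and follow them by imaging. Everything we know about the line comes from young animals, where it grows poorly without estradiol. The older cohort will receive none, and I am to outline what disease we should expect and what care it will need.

I am tempted to predict mild disease, but that treats estrogen dependence as something the cells carry unchanged into any host. In old mice, metastases can flourish both within and beyond the brain without supplementation, and ovariectomy may make little difference.

My outline will therefore assume substantial systemic tumor burden in most animals. It needs separate head and body measurements, humane stopping criteria for body disease, and organ checks at necropsy. Since this behavior has been established for very few lines, a small aged pilot will come before the full cohort.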